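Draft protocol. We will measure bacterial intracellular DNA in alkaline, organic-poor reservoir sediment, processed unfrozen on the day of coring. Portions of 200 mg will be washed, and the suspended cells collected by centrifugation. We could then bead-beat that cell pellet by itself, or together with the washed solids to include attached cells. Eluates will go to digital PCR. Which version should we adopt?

Comments. Storage damage would be most readers' concern, but fresh, same-day processing leaves little opportunity for it.

The two versions differ in whether particles are present as cells burst. Adding material adds cells, yet it can subtract DNA, possibly because surfaces capture what is released or protect cells from impact. Your washed sediment could therefore reduce the yield from the pellet itself, making the reservoir seem sparsely populated.

Start with the pellet alone. Returning solids can help in soil, compost and sludge, but can leave under 1% recovery in sediment like yours. The sediment evidence is thin and other labs' findings are mixed, so confirm the choice.

1. Spike replicate portions with about 10^7 each of distinguishable gram-positive and gram-negative cells, and wait 15 minutes.
2. Wash gently in 800 µL of 0.12 M sodium phosphate, pH 8, with 50 mg of acid-washed polyvinylpolypyrrolidone.
3. Spin at 500×g for 10 minutes at 4 °C. Repeat twice with 400 µL of buffer, pooling supernatants.
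4. Pellet the cells at 10,000×g for 30 minutes at 4 °C.
5. Extract pellet, solids and both combined, comparing spike recovery and native 16S yield.
6. If combining yields less than the pellet alone, omit the solids or extract them separately.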